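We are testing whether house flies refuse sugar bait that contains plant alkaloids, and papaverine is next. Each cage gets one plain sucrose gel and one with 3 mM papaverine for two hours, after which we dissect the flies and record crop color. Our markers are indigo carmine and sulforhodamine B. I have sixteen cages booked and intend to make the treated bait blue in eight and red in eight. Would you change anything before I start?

Yes, make the papaverine bait red with sulforhodamine B (0.5 mg/mL) in all sixteen cages, and reserve indigo carmine (0.25 mg/mL) for plain sucrose. Papaverine can gradually make that blue harder to see. Meals of blue treated bait could go unrecorded, so refusal would look stronger and fewer flies would seem to have eaten. Alternate bait positions, and add cages offering plain sugar in both colors to measure dye preference. The evidence is qualitative, so compare blue gel with and without papaverine over your full storage and feeding period.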